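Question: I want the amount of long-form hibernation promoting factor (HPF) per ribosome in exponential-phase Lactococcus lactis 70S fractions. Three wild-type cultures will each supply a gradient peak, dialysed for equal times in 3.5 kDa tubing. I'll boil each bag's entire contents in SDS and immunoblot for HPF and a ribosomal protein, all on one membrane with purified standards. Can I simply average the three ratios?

Best answer: Variation between blots is the usual objection, but your shared membrane removes it. More interesting is the pause after separation, since molecules kept together can rearrange before anyone measures them.

That can happen in this material. Dialysed 70S fractions may show abundant true 100S dimers on cryo-EM grids, probably because a ribosome carrying two linked HPF copies picks up a vacant ribosome. Anyone using such a fraction as a dimer-free control would be misled.

To bias a result, though, pairing must affect either what is recovered or what is counted. You denature everything in the bag and measure protein totals. Two ribosomes and their HPF contribute the same bands whether they were joined or apart. Calculate each ratio within the standards' linear range, and report the mean and spread of your three biological replicates as planned.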